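A plankton ecologist would naturally assume that waters sampled by merchant ships warm along with their region. Yet over decades, the sampled waters can appear to cool while the region warms. The routes probably drift toward colder places, so that geography enters the record as time.

An analyst might equally trust the clear plasma zone on a blood separation strip to be uniform. For unknown reasons, protein recovery is much higher beside the red cells, so cutting nearer them inflates the result. In both fields, a change in the part examined passes for a change in the whole.

**Worked case.**

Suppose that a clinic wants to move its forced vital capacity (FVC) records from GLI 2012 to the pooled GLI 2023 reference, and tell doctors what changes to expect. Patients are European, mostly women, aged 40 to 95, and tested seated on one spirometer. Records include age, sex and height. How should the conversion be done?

The new reference combines unlike groups along an axis, and wherever their shares vary along that axis, group differences can enter the trend. Age corresponds to the survey year, and ancestry to the position of the ship or the cut. GLI 2023 gives each group one weight per sex, leaving large-lunged Europeans dominant among the oldest. This probably flattens its decline. A blanket upward adjustment would therefore misdirect doctors about their oldest patients.

A refitted pooled curve need not stay between the group curves. At average height, its predicted FVC passes even the 2012 European value at about 78 in women and 91 in men, and sooner in taller people. Evaluate both equations for every record, and multiply the old percentage by the old prediction divided by the new. Tell doctors that younger adults gain points, those near the crossover barely move, and those beyond it lose points.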